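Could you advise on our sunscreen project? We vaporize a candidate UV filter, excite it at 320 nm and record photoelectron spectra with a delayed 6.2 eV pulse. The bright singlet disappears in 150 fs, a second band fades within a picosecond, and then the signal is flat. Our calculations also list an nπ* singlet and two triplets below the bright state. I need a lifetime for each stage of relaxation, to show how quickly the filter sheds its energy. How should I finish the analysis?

First establish whether that flat signal could conceal excited molecules. Ionization usually removes the promoted electron and leaves its hole unchanged. A state with a deep hole therefore needs a high cation state, and if 6.2 eV falls short, it can persist unseen. Your filter would look faster than it is.

Calculate each state's dominant configuration, doing the triplets separately. Watch especially for a triplet with no low-lying singlet counterpart, because seeing the singlets says nothing about its visibility. Remove the excited electron to identify the matching cation, then estimate, with both energies at the excited state's geometry:

Electron kinetic energy ≈ 6.2 eV − [E(matching cation) − E(excited state)].

Negative or marginal values call for an extreme-ultraviolet probe or for transient absorption in an alkane, also pumped at 320 nm. For absorption, use magic-angle polarization, subtract the solvent response and correct the chirp. Fit separate bands with sequential kinetics convolved with the instrument response, looking for matching decays and rises. Cooling can imitate these, so try a second solvent and seek gas-phase confirmation. Report solution lifetimes as solution values.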